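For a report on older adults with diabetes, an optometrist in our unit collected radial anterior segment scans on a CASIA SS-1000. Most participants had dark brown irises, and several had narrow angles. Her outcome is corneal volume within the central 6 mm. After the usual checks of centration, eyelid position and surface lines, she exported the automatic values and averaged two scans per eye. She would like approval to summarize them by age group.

Her analysis can go ahead. Automatic volumes from this scanner become a concern when the structure being measured is the iris, whose root is obscured by pigment and whose pupil border blends into the lens. The software can then miss up to about a tenth of the tissue in a typical eye. Her outcome, however, is the central cornea, which lies in front of that pigment and uses neither boundary. Redrawing the iris would change nothing in her results. She should summarize the exported values as planned, with no offset.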